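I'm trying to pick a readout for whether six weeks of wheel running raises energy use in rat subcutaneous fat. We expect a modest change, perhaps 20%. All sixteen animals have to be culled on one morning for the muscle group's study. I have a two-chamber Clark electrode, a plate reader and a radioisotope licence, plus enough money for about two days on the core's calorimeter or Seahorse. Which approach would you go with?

I'd use the calorimeter, provided it takes all sixteen rats in duplicate at once. It measures total energy use, and its larger pieces average out patchy browning better than Seahorse punches. The Clark electrode would leave tissue queuing for hours.

1. Spend the first day on spare tissue, checking signal, replicate scatter and tolerance of holding. Mouse inguinal fat keeps for up to six hours in warm DMEM, but rat fat may differ, so compare basal heat in fresh pieces and pieces held as long as your cull will take.
2. Rat white fat gives little heat, so try 50 to 100 mg per vial, cut into small fragments.
3. On cull day, alternate runners and controls, sample the same site, and hold tissue at 37°C in HEPES-buffered DMEM with glucose, glutamine and 2% fatty-acid-free BSA. Avoid ice, which can leave basal heat low even after rewarming.
4. Load everything together at 37°C and average a fixed hour once the signal settles. Use spare positions for replicates.
5. Report one value per rat, per wet weight and per DNA, because running shrinks adipocytes and can raise heat per milligram by that alone.

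If the signal is weak or channels are too few, use the second day on the Seahorse, with four or five punches per rat. Radiolabelled palmitate or glucose oxidation is a useful addition if fuel choice matters, but won't give total energy use.

With eight per group, you have 80% power for a 20% change only if variation between rats is about 13% or less, so report the confidence interval and interpret a negative result cautiously.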